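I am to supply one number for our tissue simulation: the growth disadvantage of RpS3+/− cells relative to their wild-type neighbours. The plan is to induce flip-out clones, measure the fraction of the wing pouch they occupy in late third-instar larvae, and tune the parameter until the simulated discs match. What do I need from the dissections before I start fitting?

I need each larva's sex. Males have less Minute coverage, so a pooled fit would partly encode whichever mix we picked. Slower relative growth in males is my front-runner, since late border apoptosis in these clones shows no detectable sex difference, though developmental timing or earlier, accumulated losses could be responsible. I'll request about 15 larvae of each sex from one vial and heat shock, compare their coverage, and have border death measured independently to inform the model. If coverage differs, I'll start by fitting each sex separately and labelling the parameter accordingly.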